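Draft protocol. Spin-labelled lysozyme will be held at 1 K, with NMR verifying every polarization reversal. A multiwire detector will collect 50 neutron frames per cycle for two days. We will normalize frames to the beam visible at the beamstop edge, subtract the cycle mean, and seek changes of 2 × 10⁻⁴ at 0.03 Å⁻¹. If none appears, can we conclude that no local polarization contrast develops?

Comments. Failed pumping is the obvious objection to a null result, but the NMR covers that.

The weakness is that the effect and the measuring equipment share one period. Whatever the equipment adds at that period survives both averaging and baseline removal, and can hide an effect of opposite sign.

Here a detector oscillation could cancel the protein's, so a flat trace wouldn't exclude local contrast. Multiwire detectors can show frame-locked modulation, probably from the readout, reaching about 7 × 10⁻⁴ per pixel on one instrument and shifting in phase between rows. It imitates a transmission change in beam spots and spreads along their wires to low Q. Its size and sign need measuring locally, so amend the protocol as follows.

1. Minimize leakage past the beamstop, and drop the beam-spot normalization.
2. Count matched solvent to comparable statistics, with the same microwave cycle, trigger, 50 frames, geometry and beamstop.
3. Place both runs on a common scale, and remove their respective cycle means.
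4. Subtract the solvent's cosine and sine coefficients from the protein's at each Q, and set any upper limit from that difference.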